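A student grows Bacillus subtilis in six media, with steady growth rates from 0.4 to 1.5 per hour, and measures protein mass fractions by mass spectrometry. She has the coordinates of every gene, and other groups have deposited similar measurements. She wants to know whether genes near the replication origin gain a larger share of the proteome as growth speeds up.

Question 1. The usual approach is to fit slopes from one experiment and plot them against position, but this can give the wrong trend. Why?

Answer. Those slopes carry that experiment's errors and its particular choice of media. A gene that rises with growth in one laboratory often falls in another. Since the positional effect is weak, a single dataset can hide it or even reverse it.

Question 2. How should she calculate each gene's growth dependence?

Answer. Above all, she should bring in every suitable dataset. That means wild-type cells at steady state, in batch or continuous culture, over at least a twofold range of growth rates. She should aim for dozens of conditions altogether.

She maps genes to one reference genome, divides mass fractions by molecular weight, and renormalizes to obtain copy fractions. In each dataset, she keeps genes detected in at least half the conditions and adds a pseudocount near the smallest detected fraction, about 10⁻⁸. Because zeros can then dominate, she also tries treating them as missing.

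She regresses ln(fraction) on growth rate within each dataset, using at least three conditions, and records the slope k and standard error SE. Fitting separately keeps laboratory offsets out of the slopes. For genes present in most datasets, the final value is Σ(k/SE²)/Σ(1/SE²). She checks that no small dataset dominates through accidentally tiny errors.

Question 3. How can she tell whether noise still weakens her result?

Answer. She first reports sign agreement and each dataset's own positional trend. She then draws about 100 random subsets of conditions at each of several sizes, rebuilds the combined slopes, and plots their correlation with position against subset size. If it is still strengthening at full size, she is probably underestimating it. Even a level curve describes an average over environments, and some disagreement between datasets may be real regulation.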